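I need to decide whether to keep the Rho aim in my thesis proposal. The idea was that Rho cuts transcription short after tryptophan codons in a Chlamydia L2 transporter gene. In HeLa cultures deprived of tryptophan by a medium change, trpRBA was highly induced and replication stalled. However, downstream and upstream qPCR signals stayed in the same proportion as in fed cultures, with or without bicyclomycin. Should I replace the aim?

Dropping the aim now would treat an untested hypothesis as a refuted one. Bicyclomycin had no downstream loss to reverse, and your conditions may never have provoked any. Even ytgCR can remain unpolarized in cultures with high trpRBA and arrested growth, yet respond to indolmycin or interferon-gamma. Evidence beyond that gene is lacking, so check yours directly.

First, apply 120 µM indolmycin without tryptophan during hours 8–28 of infection, keeping fed and withdrawal-plus-vehicle groups. Require ytgD:ytgA to decrease against those controls. Only then assess your transporter using 2^(Ct5′ − Ct3′), and corroborate with titrated interferon-gamma.

If the control responds but your gene does not, redirecting the aim is reasonable. If neither responds, adjust the treatment before deciding.

If your gene's ratio falls, repeat with 25 µg/mL bicyclomycin for the last four hours. Recovery of ytgD:ytgA verifies drug activity, and recovery of your ratio supports Rho involvement. Failed rescue would not exclude termination. Your proposal should also acknowledge that ratios cannot distinguish termination from decay, and that implicating particular codons requires mutating them.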